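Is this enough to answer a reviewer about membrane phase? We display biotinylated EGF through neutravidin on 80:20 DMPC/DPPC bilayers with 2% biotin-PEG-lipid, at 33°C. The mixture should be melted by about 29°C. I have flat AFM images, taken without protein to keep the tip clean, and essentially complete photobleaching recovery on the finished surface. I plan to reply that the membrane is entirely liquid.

Best answer: You need to repeat the AFM with the protein present. A few degrees above melting, neutravidin attachment can apparently generate gel patches in a previously uniform bilayer. They are too small for ordinary fluorescence imaging, and anchors pass around them, so recovery still completes.

Hold the liquid cell at 33°C, capture roughly 3 µm fields, inject neutravidin at your experimental loading, and look again an hour later. If patches appear, check that they melt and re-form with temperature and are absent from a coated, fully fluid control. That helps exclude protein clumps.

Then compare diffusion across nearby mixtures and that control, keeping support, anchor percentage, coverage and temperature constant. For a short, uniform circular bleach, D = 0.224w²/t, where w is the radius and t the half-time. Obstacles may lower D by only 10–20% from the fluid plateau, so use independent preparations.

The effect has little evidence behind it beyond one lipid pair and linker, and your boundaries need measuring. Your present data justify telling the reviewer that EGF is mobile in connected fluid, with gel nanodomains not excluded.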